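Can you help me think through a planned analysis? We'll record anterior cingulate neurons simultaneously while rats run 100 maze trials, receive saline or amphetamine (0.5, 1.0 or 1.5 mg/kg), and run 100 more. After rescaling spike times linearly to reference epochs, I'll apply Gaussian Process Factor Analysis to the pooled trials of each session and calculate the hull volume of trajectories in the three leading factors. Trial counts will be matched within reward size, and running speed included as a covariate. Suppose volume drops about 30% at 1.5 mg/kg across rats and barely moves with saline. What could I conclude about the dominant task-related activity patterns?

Gaussian Process Factor Analysis was developed for simultaneously recorded motor cortical populations over repeated trials. It relies on stable units, smooth shared activity and a fixed mapping from factors to neurons. Repeated maze runs fit reasonably well, and pooling gives both halves of a session the same axes. A 30% loss of volume corresponds to about 11% per axis if the contraction is even.

One concern is that activity could move into discarded dimensions. However, the pooled fit gives drug trials comparable weight, so a strong new pattern would tend to enter the leading factors. Dispersal into weaker dimensions remains possible, but it would still mean that the dominant patterns had weakened. It would undermine only a claim about total population variance.

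Time rescaling also deserves thought, because a faster traversal puts fewer spikes into each reference bin at an unchanged firing rate. With square-root counts, epochs roughly 20% shorter could mimic the effect. The speed covariate addresses this, so a drop that survives adjustment is unlikely to arise that way. Dividing counts by real bin duration removes the scaling directly, including during pauses.

The supported conclusion is that 1.5 mg/kg amphetamine contracts the range of the dominant task-related activity patterns, by about 30% in volume, beyond what measured speed and reward mix explain. The flat saline result argues against elapsed time, satiety or routine recording drift. Whether total variance or task information also falls is a separate question.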